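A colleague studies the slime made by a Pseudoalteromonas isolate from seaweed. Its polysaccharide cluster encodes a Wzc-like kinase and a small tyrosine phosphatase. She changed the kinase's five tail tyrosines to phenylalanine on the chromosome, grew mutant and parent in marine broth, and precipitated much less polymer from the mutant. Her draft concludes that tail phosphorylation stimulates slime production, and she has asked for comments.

A drop like this can arise in two ways. Production may need the phosphate, or it may need an unmodified tyrosine hydroxyl that grips the neighboring subunit. Phenylalanine and phosphorylation can both break that grip, so her mutant may imitate the phosphorylated kinase, making her conclusion backward.

She should keep the tail intact and build a Walker A lysine-to-alanine mutant, a phosphatase deletion and the double mutant. Deleting the kinase will not do, because export can require the protein itself.

She should then quantify polymer against the parent. More from the inactive kinase and less from the phosphatase deletion indicates inhibition, while the reverse supports her draft. Two decreases could mean cycling, protein loss or impaired nucleotide binding. The double mutant should match the inactive kinase if the phosphatase works by opposing it.

Blots should check kinase abundance and show that phosphotyrosine present in the phosphatase deletion disappears in the double mutant. Evidence for reversal comes from one organism, so she may still be right, although these strains cannot exclude other kinase targets.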